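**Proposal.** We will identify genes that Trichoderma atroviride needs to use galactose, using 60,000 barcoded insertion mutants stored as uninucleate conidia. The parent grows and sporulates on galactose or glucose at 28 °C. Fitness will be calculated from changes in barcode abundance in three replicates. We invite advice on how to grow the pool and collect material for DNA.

**Review.** Your calculation assumes that a lineage's share of the harvest reflects its genotype. That is less secure in an organism that extends and fuses without dividing into free cells. With nothing to reshuffle the population, accidents of early growth probably decide much of the final mass.

If you collect mycelium from shaken broth, a mutant whose germlings started badly could therefore pass for a galactose mutant. Expect replicates to correlate at only about 0.1. Newly formed conidia from agar give nearer 0.6, perhaps because spores parcel the nuclei out again, although the evidence is limited and doesn't isolate which step helps.

Please specify plates. Revive the pool on supplemented rich agar, and divide the fresh conidia among a starting reference, minimal agar with 1% galactose, and matching agar with 1% glucose. After about 84 hours, collect each replicate's new conidia and mix them before extraction.

These scores will also reflect the ability to sporulate, which is why the glucose plates matter. Call a galactose defect only when log2 fitness is below −1.5, and fitness divided by its standard error is below −3, against both the reference and glucose.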